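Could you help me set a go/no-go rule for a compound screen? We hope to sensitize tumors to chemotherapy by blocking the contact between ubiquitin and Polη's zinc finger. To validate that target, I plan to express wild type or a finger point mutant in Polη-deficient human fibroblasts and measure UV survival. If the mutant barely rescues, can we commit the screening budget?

A quick go decision could overstate what blocking that contact would achieve. In this system, a finger point mutant can accumulate poorly on chromatin and rescue far worse than a nuclear-targeted truncation with no finger.

1. Add residues 1–511 with a C-terminal nuclear localization signal, plus a full-length mutant of PIP2, a PCNA-binding motif also lost in that cut. Match expression and localization signals.
2. Compare survival with wild type, your mutant and vector.
3. Harvest parallel cultures 3 hours after 15 J/m² UVC. Extract with 0.5% NP-40 and 150 mM KCl, digest the pellet with 2.5 U micrococcal nuclease for 10 minutes at room temperature, and immunoblot the released material for Polη.

If both designs fail and the truncation retains polymerase activity, the domain is probably needed, so advance to validation in tumor cells. Rescue by the truncation alone would not disqualify the target, because shortening might bypass a real requirement. In that case, report construct dependence and hold the budget until you have tested a domain-only deletion or another substitution.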